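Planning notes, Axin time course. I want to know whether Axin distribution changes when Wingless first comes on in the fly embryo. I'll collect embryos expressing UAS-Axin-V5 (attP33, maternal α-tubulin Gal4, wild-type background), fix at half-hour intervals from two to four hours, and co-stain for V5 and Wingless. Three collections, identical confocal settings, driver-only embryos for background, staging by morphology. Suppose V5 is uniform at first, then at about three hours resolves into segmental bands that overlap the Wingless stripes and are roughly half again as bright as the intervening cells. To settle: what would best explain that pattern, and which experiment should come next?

Axin is a limiting scaffold of the destruction complex, so Gal4-driven excess could suppress the very Wingless response I want to watch. To mislead me, though, it would have to create the pattern. The maternal driver supplies stripe and interstripe cells alike, as the initially uniform V5 confirms. An excess large enough to swamp regulation should flatten the differences, and would hardly produce bands that appear on cue and in register with Wingless. Dosage may affect the exact contrast, but the reading stands.

The best explanation is that Wingless acts on Axin after translation, raising its level in receiving cells, most simply by slowing its turnover. Recruitment into membrane-associated complexes that are better retained on fixation could contribute.

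Next I will repeat the time course in wg null embryos, identified by absent Wingless staining, alongside their siblings. If Wingless causes the bands, V5 should stay uniform in the mutants, whereas persistent bands would point to another segmental input. Uniform Wingless expression, which should brighten the interstripes, can follow.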